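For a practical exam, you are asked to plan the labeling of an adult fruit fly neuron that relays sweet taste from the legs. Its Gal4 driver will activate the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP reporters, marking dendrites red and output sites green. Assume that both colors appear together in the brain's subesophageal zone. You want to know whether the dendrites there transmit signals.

**1. Does the overlap answer your question?**

No. This stock gives green in that region of adult brains whether the targeted taste projection neurons have dendrites or terminals there, most plausibly through stray reporter expression.

**2. Which comparison comes first?**

Image several reporter-carrying brains lacking Gal4, with matched copy number, staining and settings. Pursue only signal clearly exceeding theirs at the same location.

**3. When can you argue for dendritic output?**

Try labeling the neuron's membrane, then add an independent release-site marker. Make the claim only if the spots follow branches carrying both.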